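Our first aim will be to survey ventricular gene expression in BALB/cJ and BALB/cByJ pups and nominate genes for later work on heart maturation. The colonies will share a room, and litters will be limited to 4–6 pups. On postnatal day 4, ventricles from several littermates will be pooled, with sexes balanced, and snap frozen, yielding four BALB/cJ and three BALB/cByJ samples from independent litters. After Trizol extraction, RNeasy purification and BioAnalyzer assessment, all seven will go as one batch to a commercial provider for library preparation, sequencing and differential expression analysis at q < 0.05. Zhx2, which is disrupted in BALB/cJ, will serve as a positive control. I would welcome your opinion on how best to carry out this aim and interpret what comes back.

The obvious reading is that genes passing q < 0.05 differ in transcript abundance between the substrains' day 4 ventricles and are reasonable candidates for follow-up. Independent litters provide true biological replication, while the shared room, restricted litter sizes and balanced sexes limit the main unwanted differences.

Could library preparation, sequencing or analysis of only seven pools manufacture the largest hits? That would require a technical effect that tracks substrain, or one aberrant sample dominating a comparison. All samples share an extraction method and a processing batch, so biases from transcript length, GC content and amplification should affect both groups alike. The substrains are very closely related, leaving little scope for widespread differences in read mapping. For adequately expressed genes, technical variation is usually far smaller than a severalfold change, and pooling dampens variation between pups. Extreme ratios caused by very low counts or a single library are readily seen in the individual sample counts.

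In practice, collect at a consistent time of day, trim atria consistently and interleave the substrains during extraction. Request roughly 30 million reads per sample, along with raw reads, counts and shrunken fold changes. Inspect sample clustering and confirm that Zhx2 is strongly reduced in BALB/cJ, which checks sample identity and the ability to recover a large difference. Rank candidates by effect size, expression level, consistency across litters and relevance to maturation. Four versus three samples will miss many modest effects, so absence from the list is weak evidence of equality. Differences may reflect cell composition or developmental timing as well as regulation within cells, which later work can resolve.

The straightforward reading holds. Large differences that are consistent across litters can be taken as real differences in ventricular transcript levels, and the design is suitable for nominating genes as planned.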